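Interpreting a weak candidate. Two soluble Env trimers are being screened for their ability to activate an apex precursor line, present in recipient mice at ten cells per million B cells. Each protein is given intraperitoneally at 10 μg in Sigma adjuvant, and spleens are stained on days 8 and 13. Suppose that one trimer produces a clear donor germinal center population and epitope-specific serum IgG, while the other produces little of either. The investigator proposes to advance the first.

Donor cells appear in germinal centers when their epitope reaches them intact and they compete successfully with host B cells. A weak signal can therefore reflect either the immunogen or its delivery. Delivery is a particular suspect when apex trimer in Sigma adjuvant is injected into muscle, where an otherwise effective protein may scarcely prime rare cells.

These animals, however, were immunized intraperitoneally and their spleens were sampled, which is already the appropriate test of protein priming. The responding group also shows that the transferred cells, adjuvant, and staining worked. The ordinary interpretation holds, and no change of route is called for.

To complete the analysis, express donor cells as a percentage of germinal center B cells in each mouse. Confirm that they bind the antigen probe and not the epitope-knockout probe, compare the groups on each day, and advance the first trimer. The second is the poorer primer under these conditions. Calling it wholly inactive would require a further test at about 100 precursors per million, but choosing between the two does not.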